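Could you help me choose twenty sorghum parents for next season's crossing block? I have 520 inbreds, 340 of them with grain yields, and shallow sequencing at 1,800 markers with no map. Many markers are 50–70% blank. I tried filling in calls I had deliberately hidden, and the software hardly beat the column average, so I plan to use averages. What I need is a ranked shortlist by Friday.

Your shortlist depends on that filling, so test it first. With gaps this extensive, multivariate imputation tends to help prediction most, even though it recovers individual calls worst. Prediction pools information across markers, and averages make your inbreds look too alike.

Impute all 520 together with random forest regression, leaving out yields and keeping fractional values. Run GBLUP on that matrix and your averaged one, using the same repeated folds. Take whichever correlates better with withheld yields, checking within subpopulations, since a gain is not guaranteed. Refit on all 340, then rank your parents.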